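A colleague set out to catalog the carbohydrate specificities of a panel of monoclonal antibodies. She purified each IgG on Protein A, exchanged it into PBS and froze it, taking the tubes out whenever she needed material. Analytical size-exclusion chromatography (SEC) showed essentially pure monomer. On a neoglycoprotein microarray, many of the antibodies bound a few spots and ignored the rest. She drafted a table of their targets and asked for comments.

Damaged antibodies can gain binding, so an array profile reflects a sample's handling as well as its true specificity. Freezing without protection can produce just the sort of selective pattern in this table while leaving the SEC trace almost unchanged. Her assignments are therefore provisional.

The most important change is to stabilize new material before freezing it. She should shorten the acid exposure during elution, add preparative SEC where practical, record the concentration and save some unfrozen antibody for prompt profiling. The remainder needs either one part 1 M trehalose to four parts antibody or one part 10% bovine serum albumin (BSA) to nine, with the concentration corrected accordingly. BSA fits an assay that already contains it, whereas trehalose leaves absorbance, SEC and labeling usable. If glucose binding is plausible, she should use BSA or compare the two. Small aliquots, around 20 µL, should be frozen fast, held at −80 °C and thawed in water for one use only. She should not expect either additive to rescue her present tubes.

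The second change is to assess quality from the array. An antibody with a known protein target should share the panel's purification and storage. Running it both fresh and deliberately stressed will reveal which spots respond to damage. Likely candidates are dinitrophenylated BSA and Kdo trisaccharide and, after acid, highly charged glycosaminoglycans and a galactose disaccharide on one linker.

She can then revise the table. An entry is doubtful if the control shares it or if charge or a single linker explains it, and stronger if related glycans agree. Antibodies with only damage-associated signals should be withheld. Since that could exclude a genuine binder, important ones deserve preparative SEC or fresh expression and another run. Every reported hit needs independent confirmation.

Protection over months, in other buffers or for other isotypes is not established, which makes her early unfrozen profiles a necessary comparison.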